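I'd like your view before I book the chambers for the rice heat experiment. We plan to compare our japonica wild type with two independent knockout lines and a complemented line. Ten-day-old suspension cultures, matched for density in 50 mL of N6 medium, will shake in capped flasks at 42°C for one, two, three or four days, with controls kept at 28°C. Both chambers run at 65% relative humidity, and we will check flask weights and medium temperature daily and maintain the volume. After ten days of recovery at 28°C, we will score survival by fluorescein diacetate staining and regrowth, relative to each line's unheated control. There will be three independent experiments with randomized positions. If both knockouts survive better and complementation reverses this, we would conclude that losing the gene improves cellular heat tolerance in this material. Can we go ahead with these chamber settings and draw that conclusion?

Humidity can matter a great deal when you heat whole rice plants, because transpiration cools the leaves, and a mutation affecting stomata can look like a change in heat tolerance. Your cells are submerged in capped flasks, so that route is closed. The same 65% relative humidity does mean drier air, in terms of evaporative demand, at 42°C than at 28°C, but the caps limit water loss, and you are weighing the flasks and maintaining the volume. I would not expect concentrated medium to explain a difference, and your temperature readings will show what the cells actually experience.

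Warm medium holds less oxygen, but the flasks are shaken, the volumes and densities are matched, and all lines face the same conditions. Culture age is matched too, and expressing survival relative to each line's own control accounts for ordinary differences in viability and growth. Randomized positions across three independent experiments make a cool corner of the chamber an unlikely explanation.

The scoring also looks sound. Fluorescein diacetate used straight after heating could count cells that still have esterase activity but are going to die. Waiting ten days and also requiring regrowth largely removes that concern. Four days at 42°C may kill nearly everything, but the shorter exposures give you a good chance of catching the range where the lines separate.

That leaves the possibility that the effect comes from something other than the gene, since cultured rice lines can accumulate genetic and epigenetic changes. Two independent knockouts are unlikely to share the same accident, and it is less likely still that restoring the gene would reverse it. Your conclusion is also properly limited to cellular tolerance in this material, so it does not depend on how whole plants would behave.

Yes, go ahead and book the chambers with those settings. If both knockouts survive better and complementation reverses the advantage, I would be confident in the conclusion as you have worded it.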